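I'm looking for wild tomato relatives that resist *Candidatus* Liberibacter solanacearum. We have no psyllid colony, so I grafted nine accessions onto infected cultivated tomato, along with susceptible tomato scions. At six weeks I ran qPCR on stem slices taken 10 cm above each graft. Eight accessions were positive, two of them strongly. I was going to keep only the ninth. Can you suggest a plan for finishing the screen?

Keep all nine for now. An infected stock can probably load a scion's phloem with bacteria that never establish, and qPCR detects dead ones too. With citrus Liberibacter, stems can be strongly positive, even at the tip, despite negative leaves and no transmission. I am extrapolating to tomato, so check it this way.

1. Verify infection in every stock, and include susceptible scions throughout.
2. Repeatedly assay midribs and young leaves separately from stems.
3. Graft two apical pieces per scion onto healthy tomato, assaying part of each, and follow the recipients' own leaves. Record failed grafts as missing.
4. Finally, cut each scion back near the union, leaving a bud, and assay the new leaves.

Citrus timings and cutoffs may not transfer. Use your assay's validated threshold, and sample until well after the controls turn positive.

Drop accessions with reproducible leaf infection or control-like transmission. Retain those with negative leaves, regrowth and recipients as apparently resistant, noting any stem DNA and continuing to test them.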